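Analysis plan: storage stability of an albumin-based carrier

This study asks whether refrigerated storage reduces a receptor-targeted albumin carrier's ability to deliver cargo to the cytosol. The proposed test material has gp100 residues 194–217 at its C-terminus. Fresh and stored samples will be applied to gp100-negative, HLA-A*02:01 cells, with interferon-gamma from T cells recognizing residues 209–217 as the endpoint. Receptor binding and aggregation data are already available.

T cell signal arises both from cytosolic processing and from fusions whose terminal epitope loads surface HLA directly. The latter could make inactive samples appear potent. We will therefore replace 194–217 with 194–230 and 194–233. Their native tails of 13 and 16 residues should block direct loading while exceeding the roughly seven needed for processing. Since these lengths are unproven for this carrier and epitope, both will be qualified at 0.2–1 µM. Stability analysis will use the stronger construct that is negative after 3 hours at 4 °C and positive after 18 hours at 37 °C.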